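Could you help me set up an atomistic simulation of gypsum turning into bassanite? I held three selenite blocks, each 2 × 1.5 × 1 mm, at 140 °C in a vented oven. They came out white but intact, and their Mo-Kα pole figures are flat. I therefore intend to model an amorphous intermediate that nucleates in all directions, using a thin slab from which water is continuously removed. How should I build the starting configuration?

Hold off on the amorphous model, because your slab loses water freely and your blocks probably could not. Even in a vented oven, water appears to pool within millimetre-sized gypsum, dissolving it and depositing randomly oriented bassanite. Your pole figures mainly describe that interior. I would get a suitable benchmark first.

1. Reduce fresh selenite to below 35 µm while it is still gypsum. This is the decisive change, since it gives water a short way out.
2. Heat it for an hour at 130 °C, look for about 15.7% mass loss, and keep it under dry nitrogen.
3. Deposit it from absolute ethanol on carbon-coated grids and quickly collect electron diffraction from several grains and positions. Reject patterns showing beam-made anhydrite or CaO.
4. If porous, formerly single grains give single-crystal bassanite spots, start from ordered gypsum. Its chain direction, [100] in C2/c, should become bassanite's c-axis.

Treat that axis mapping as provisional. Direct evidence comes from beam-driven conversion to anhydrite, so confirm it by indexing grains before and after oven heating.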